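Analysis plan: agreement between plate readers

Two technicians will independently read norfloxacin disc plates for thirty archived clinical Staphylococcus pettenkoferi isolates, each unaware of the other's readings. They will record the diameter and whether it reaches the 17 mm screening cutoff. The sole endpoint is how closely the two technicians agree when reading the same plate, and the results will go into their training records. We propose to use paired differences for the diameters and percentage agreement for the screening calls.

The endpoint compares one reading of a norfloxacin zone with another reading of that same zone. This matters because the norfloxacin screen has a known weakness in S. pettenkoferi: levofloxacin-resistant isolates can pass it, so a levofloxacin report for this species should rest on a measured MIC.

That weakness enters only when a pass is translated into a statement about levofloxacin, and this study makes no such translation. Whether the misses arise from the species' large zones or from norfloxacin detecting some resistance poorly, both technicians are looking at the same edge on the same agar. If both read a resistant isolate at 24 mm, they agree, and the analysis correctly counts them as agreeing.

The proposed analysis therefore stands. For each plate, we will subtract the second technician's diameter from the first's. We will report the mean difference and the 95% limits of agreement, calculated as the mean plus or minus 1.96 standard deviations of the differences. We will then add the percentage of matching calls at 17 mm and file the results in both training records.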